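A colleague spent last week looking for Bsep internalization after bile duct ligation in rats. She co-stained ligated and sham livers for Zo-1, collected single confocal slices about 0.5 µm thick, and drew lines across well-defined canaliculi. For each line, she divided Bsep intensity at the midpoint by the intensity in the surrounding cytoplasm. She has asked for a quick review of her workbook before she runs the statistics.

The numerator should change before any testing. The midpoint looks like the purest membrane signal, but a slice can pass through open lumen in one healthy canaliculus and microvilli in the next. This is the suspected, unproven reason that midpoint ratios understate retrieval. Switching to the fraction inside the canaliculus would retain the same ambiguity and could hide the effect altogether.

She should anchor the measurement on the junctions. With the Bsep channel hidden, she should retain perpendicular lines whose Zo-1 peaks are 0.8–2.5 µm apart and within 15% in height, with flat tails and a valley below 20% of the smaller peak. Such pairs mark membrane in the focal plane.

For the best 20–30 lines per image, she should add up Bsep in 0.5 µm windows centered on both peaks. She should divide this by the combined signal from the next 0.5 µm outward and a deeper 1 µm window on each side. The midpoint goes unused. If the shams agree, lower per-animal averages after ligation support internalization.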